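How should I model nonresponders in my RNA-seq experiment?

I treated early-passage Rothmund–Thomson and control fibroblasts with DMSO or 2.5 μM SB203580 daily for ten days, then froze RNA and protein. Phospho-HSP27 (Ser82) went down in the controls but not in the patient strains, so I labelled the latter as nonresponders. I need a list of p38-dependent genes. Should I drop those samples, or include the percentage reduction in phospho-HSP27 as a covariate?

Hold off on both, because your nonresponders may be properly inhibited. Kinases other than MK2 can phosphorylate Ser82, and Rothmund–Thomson fibroblasts can keep that signal despite a p38 block that lowers it in controls. Your covariate would then score inhibited patient samples as untreated, distorting the gene list, while dropping them would throw away the disease comparison.

Use the frozen protein to settle the labels. Run each DMSO and drug pair side by side, separate the 45–50 kDa range thoroughly, and probe for total MK2, which p38 acts on directly. The slower member of the doublet is the activated kinase.

Where treatment eliminates that band and the faster one remains, keep the pair and code it as inhibited. Where it persists, investigate dosing before interpreting expression. Where DMSO shows no doublet, the status is unknown. Then fit treatment and its interaction with disease group, preserving the pairing by strain.

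This behaviour has been described in very few strains, so let your own blot decide. Also, call the resulting genes SB203580-responsive, since confirming inhibition does not exclude off-target effects.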